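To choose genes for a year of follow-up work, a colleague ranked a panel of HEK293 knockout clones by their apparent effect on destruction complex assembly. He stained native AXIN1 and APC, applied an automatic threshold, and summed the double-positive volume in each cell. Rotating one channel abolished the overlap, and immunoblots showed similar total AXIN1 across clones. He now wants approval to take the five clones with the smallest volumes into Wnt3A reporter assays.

Re-rank the clones with E1B-55k-associated objects scored separately before committing to any gene. HEK293 cells constantly produce this adenoviral protein, which concentrates AXIN1, APC, DVL2 and tankyrase at their natural expression levels into a perinuclear aggregate. There is commonly just one, but at 1–4 µm across it can dominate summed volume. His ranking may therefore reflect aggregate size. Channel rotation cannot reveal this because the overlap is real, and protein can be sequestered without changing an immunoblot.

The effect may not hold in every stock, as laboratories report differing pictures. He should check his parental cells and each clone in this order.

1. He should co-stain E1B-55k, since neither size nor nearness to the nucleus identifies an aggregate. If host species conflict, he can use conjugated antibodies or pair it with AXIN1 on parallel coverslips.
2. He should threshold that channel against E1B-55k-negative cells, segment it in three dimensions and fill enclosed cavities so that the cores are included. The margin should reflect optical resolution and registration error. The rule is unbenchmarked, so the masks need visual review.
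3. He should assign overlapping AXIN1/APC objects to the E1B-associated class, then set the threshold for weaker foci with that class excluded.
4. He should report aggregates, candidate foci and diffuse signal from no fewer than 100 cells per condition. A diffuse clone may still contain complexes below confocal resolution.
5. He should repeat the measurement with two independent E1B-55k siRNAs and a control, confirming depletion by blot at about 72 hours and masking residual E1B-55k rods. The reporter assays need this knockdown too, because it can itself reduce the Wnt3A response.
6. He should test shortlisted genes in an unrelated, WNT-responsive line without E1B-55k, as image processing cannot undo sequestration.

Genes whose effects hold through those checks would justify the follow-up work.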